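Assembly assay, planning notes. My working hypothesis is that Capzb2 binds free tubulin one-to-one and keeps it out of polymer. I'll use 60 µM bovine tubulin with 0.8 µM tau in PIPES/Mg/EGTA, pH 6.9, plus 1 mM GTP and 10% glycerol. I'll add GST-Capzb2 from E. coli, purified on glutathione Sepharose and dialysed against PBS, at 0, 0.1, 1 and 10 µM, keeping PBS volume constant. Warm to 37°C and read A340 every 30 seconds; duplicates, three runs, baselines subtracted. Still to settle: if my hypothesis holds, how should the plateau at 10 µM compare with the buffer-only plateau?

Plateau turbidity is approximately proportional to polymer mass, which is total tubulin minus the critical concentration and whatever is sequestered. With tau and glycerol, the critical concentration is probably a few micromolar. Taking 5 µM as a rough value gives 55 µM polymer in the control and 45 µM if 10 µM Capzb2 is fully occupied.

The GST tag could conceivably affect assembly itself. To rival the predicted effect, however, it would have to remove several micromolar tubulin or appreciably change scattering. GST is a soluble protein with no expected strong affinity for tubulin, and 10 µM is only about 0.26 mg/ml, far too little for crowding. A GST-only well is a reasonable confirmation, but the tag is unlikely to change the prediction. Salt from the PBS is already matched.

Incomplete occupancy matters more for the exact size. Free tubulin at the plateau stays near the critical concentration, so full sequestration requires a dissociation constant well below that. If the two were equal, or half the protein were inactive, the reduction would be halved.

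The 10 µM plateau should therefore be roughly 80–85% of the buffer-only plateau with tight binding, and closer to the control with weaker binding. The 1 and 0.1 µM additions should lower it by only about 2% and 0.2%, probably undetectably. Assembly may also start more slowly, so the curves must level off before comparison. A much larger fall would require something beyond one-to-one sequestration.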